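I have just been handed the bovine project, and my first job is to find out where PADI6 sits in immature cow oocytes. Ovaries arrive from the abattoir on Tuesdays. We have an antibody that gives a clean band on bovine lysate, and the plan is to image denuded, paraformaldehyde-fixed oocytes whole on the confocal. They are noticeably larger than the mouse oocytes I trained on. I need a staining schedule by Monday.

My habit with big cells is an overnight primary, but that could manufacture a localization. In paraformaldehyde-fixed mouse oocytes, it can leave PADI6 as a bright shell around an empty center. Extra Triton does not cure this, and a night in buffer before staining also produces it. That rules out simply fixing on Tuesday and starting on Wednesday.

I will fix in 4% paraformaldehyde for 30 minutes, permeabilize in 0.5% Triton for 30 minutes, and wash in blocking buffer. Primary and secondary will each get one hour at room temperature. If I run late, I can refrigerate the cells in buffer after the primary.

The mouse evidence is thin, labs disagree, and cow oocytes might really need longer. I will therefore split the first batch, holding half overnight before the same short stain. On unsaturated equatorial images, I will divide mean cortical intensity by mean interior intensity, omitting the nucleus. An increase with waiting would implicate my handling. If even promptly stained cells have a rim, I will need cryosections before believing it.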